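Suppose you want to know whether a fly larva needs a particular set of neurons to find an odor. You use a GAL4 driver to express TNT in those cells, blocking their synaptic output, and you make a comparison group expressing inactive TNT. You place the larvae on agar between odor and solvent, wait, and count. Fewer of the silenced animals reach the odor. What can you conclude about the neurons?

Larvae carrying active UAS-TNT can be less attracted to an odor even when they have no driver at all. Your difference could therefore come from the neurons, the strain, or both. Perhaps the transgene leaks, or perhaps its insertion site matters. Neither is proven. But notice that inactive TNT cannot mimic a leak of active protein, backcrossing keeps the insertion, and an animal that crawls perfectly may still smell poorly. The evidence covers just one odorant and assay, so you have to find the size of this effect in your own flies.

Make four genotypes. You already have the driver with each form of TNT. Now cross each TNT line to the background strain as well.

Next comes the decision that matters most, which is the dose. Don't simply take the one where wild type does best, because the active strain may be impaired even there. Try your three controls at several concentrations, and pick the lowest at which all are strongly and similarly attracted. If that holds at your original dose, you can stay there. Commit before you test the silenced animals.

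Run the four genotypes side by side, about twenty plates each, with fifty larvae per plate. For each plate, subtract the solvent-zone count from the odor-zone count and divide by their sum. Analyze those indices by two-way ANOVA, using driver presence and TNT form. In post-hoc tests, the silenced group must differ from the driver with inactive TNT and also from active TNT alone. For the effect size, take active minus inactive with the driver, subtract active minus inactive without it, and give a confidence interval. If the two drops match, you have shown no role for the neurons.

Finally, check that an unrelated driver with active TNT leaves attraction intact, and confirm with something like a receptor mutant if you can. Claim only the concentration you tested, since another may use different pathways.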